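When is a negative result merely early?

One variety of the cattle bacterium *Campylobacter fetus* is recognised by its hydrogen sulfide production. Sluggish isolates are still negative at the standard three-day reading, and so are assigned to the non-producing variety.

Cultured urinary lining infected with BK virus makes APOBEC3 defence enzymes late, possibly because interferon signalling is delayed. Tissue fixed at two weeks seems unresponsive, unlike tissue fixed at three. Both tests close before the response arrives.

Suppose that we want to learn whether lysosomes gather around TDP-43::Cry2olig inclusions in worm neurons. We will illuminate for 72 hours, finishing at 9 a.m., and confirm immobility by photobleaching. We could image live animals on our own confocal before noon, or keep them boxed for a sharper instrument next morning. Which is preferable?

Waiting assumes that something unchanged during a short test cannot change slowly.

| Case | Early reading | Later event |
|---|---|---|
| Bacterium | No sulfide | Sulfide detected |
| Tissue | No enzyme | Enzyme induced |
| Inclusion | No exchange | Possible dissolution |

Tomorrow's sharper images could therefore miss an association because the inclusions have gone.

These inclusions can show no photobleaching recovery after six hours without light, yet dissolve at around twelve, leaving signal that eventually becomes mainly nuclear. This may not hold in every lab, as results are mixed. Choose the same-morning session, and check your strain's window by counting inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours before booking anything later.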